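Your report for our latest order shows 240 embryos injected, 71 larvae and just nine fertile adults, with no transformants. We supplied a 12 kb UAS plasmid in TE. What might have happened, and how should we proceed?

Our best guess is that the DNA solution was mildly toxic, leaving too few adults to give a transformant. Hatching was lowish at 30%, but the bigger loss came afterwards, as we'd expect a third or more of larvae to become fertile adults. Nine can easily yield nothing with a good 12 kb construct, so this doesn't mean yours can't integrate.

The likeliest culprits are endotoxin or other prep carryover, overly concentrated DNA, or the EDTA in TE if it was injected with little dilution. Next comes a weak host stock or injection damage on our side. We'll check other constructs injected into that stock that day: if they also did badly, the problem is probably ours. Leaky expression of a toxic insert is less likely, but tell us if it encodes a toxin, cell death protein or untagged Wnt. Several Wnts, including Wg, can kill larvae or pupae in pUASTattB without Gal4, probably through hsp70 promoter leak. This varies between labs for Wg, so check against the control below.

Please send about 20 µg of fresh endotoxin-free midiprep, washed well with 70% ethanol and dissolved in nuclease-free water at 0.5 to 1 µg/µl. Sequence the whole plasmid first, confirming the marker and the attB site or P ends.

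We suggest reinjecting 300 to 400 embryos at about 250 ng/µl alongside a control plasmid, aiming for at least 50 fertile adults. If only yours survives poorly again, we'd halve the concentration. For a Wnt, dilution or more embryos may not help, so reclone into a UAS backbone with flanking gypsy insulators instead. If survival recovers but there are still no transformants, we'd try an efficient landing site such as attP40 or attP2, provided your vector carries attB.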